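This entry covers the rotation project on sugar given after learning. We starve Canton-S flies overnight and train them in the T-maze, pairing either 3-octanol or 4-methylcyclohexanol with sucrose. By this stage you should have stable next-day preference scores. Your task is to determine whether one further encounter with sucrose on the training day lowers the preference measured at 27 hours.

A quick repeat of the maze's sugar step would wrongly suggest that extra sucrose does nothing, because the memory survives exposure there.

1. **Use our starvation vials for the exposure.** Line 25 ml vials containing 3 ml of 1% agar with dried sucrose paper. This setting is effective even for vial-trained flies, so just moving somewhere different is not the point.
2. **Work away from the odor bottles.** Sugar accompanied by a new odor leaves the memory protected.
3. **Expose flies for five minutes, three hours after training.** Run plain-paper vials alongside to control for handling.
4. **Return flies to sugar-free agar until testing.** They must stay hungry.
5. **Calculate (rewarded choices − other choices) / total.** Average reciprocal sets to cancel odor bias, and obtain at least ten such averages per condition.
6. **Include a five-minute ordinary food group.** Its score should stay high, which argues against satiety.

Record a drop as reduced expression, since the trace may persist. The procedure has single-laboratory support, so check any replacement container against housing vials.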